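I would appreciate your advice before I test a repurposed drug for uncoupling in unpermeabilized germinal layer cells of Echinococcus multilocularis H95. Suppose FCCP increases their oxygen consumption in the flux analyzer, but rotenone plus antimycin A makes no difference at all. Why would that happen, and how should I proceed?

These cells can show exactly that while their mitochondria respire, so subtracting the remainder would hide real respiration. The observation is thinly documented and its cause is unknown. Poor drug entry, alternative electron routes, underdosing and inactive stock are all only possibilities.

Try usual and tenfold doses for an hour, with mammalian cells alongside. If neither responds, replace the stocks and check injection. Subtract only if you reach a lower plateau that FCCP cannot lift. If only mammalian cells respond, compare your drug's rise over baseline with vehicle and confirm depolarization with TMRE.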